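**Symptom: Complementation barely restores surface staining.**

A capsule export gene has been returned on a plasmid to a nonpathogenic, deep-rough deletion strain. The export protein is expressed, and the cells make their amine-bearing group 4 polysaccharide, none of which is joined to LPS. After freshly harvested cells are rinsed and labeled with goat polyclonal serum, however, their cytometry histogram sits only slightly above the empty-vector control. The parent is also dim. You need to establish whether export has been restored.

Put the cells into 0.5% formalin in plain PBS before you rinse or label them. Spin once gently, resuspend at 2 × 10^7 cells/mL, and mix overnight at room temperature. Live cells probably shed this capsule during labeling, which can hide successful complementation, and later fixation will not bring it back. Formaldehyde likely secures the polymer through its amines while leaving enough epitopes for polyclonal serum. This is not established for every polymer, so run unfixed portions alongside and confirm that fixed polymer-negative cells remain dark.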